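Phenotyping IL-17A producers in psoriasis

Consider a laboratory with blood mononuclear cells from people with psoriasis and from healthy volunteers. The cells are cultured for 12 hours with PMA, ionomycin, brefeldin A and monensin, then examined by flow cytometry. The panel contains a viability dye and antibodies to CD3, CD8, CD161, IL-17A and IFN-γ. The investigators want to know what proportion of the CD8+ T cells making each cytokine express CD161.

In this assay, anti-CD161 belongs with the cytokine antibodies, after permeabilization. PMA/ionomycin sharply lowers surface CD161, apparently by internalization, so conventional surface staining scores responding cells as negative. Opening the membrane recovers at least part of the signal.

Apply the viability dye and surface-stain CD3 and CD8. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors. Incubate with anti-CD161 clone DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C. Wash twice in that buffer and acquire, gating on permeabilized fluorescence-minus-one controls. Other clones or buffers require validation.

For each cytokine, divide the CD161+ CD8+ producers by all CD8+ producers, and report the result as combined surface and intracellular CD161.

Evidence on the extent of recovery is limited. In a few donors, stain stimulated and unstimulated cells in both orders and calculate retention, the stimulated CD161+ frequency divided by the unstimulated frequency. Staining after permeabilization should move retention toward one, while the two orders should roughly agree in unstimulated cells.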